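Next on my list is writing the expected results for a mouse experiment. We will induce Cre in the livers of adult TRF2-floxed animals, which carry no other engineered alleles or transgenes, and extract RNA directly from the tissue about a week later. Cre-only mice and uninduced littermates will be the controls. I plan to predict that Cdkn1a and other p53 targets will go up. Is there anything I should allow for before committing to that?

The main thing is to confirm efficient TRF2 deletion in the same livers that supply the RNA, since unrecombined cells will dilute the signal. I will save a piece of each for genotyping.

Do I need to think about inhibited p53? That question comes up in lines immortalized with SV40 large T, where people assume that the targets must be silent. Yet large T mouse fibroblasts induce them after TRF2 deletion, so in such a line I would check Cdkn1a, Mdm2 and Gdf15 before resting any argument on p53 being off.

My RNA will come straight from the livers of mice carrying only the floxed allele and Cre. There is no large T here, and so no viral inhibition to allow for. Deleting TRF2 in liver does induce p53 targets, and the ordinary expectation holds.

I will compare deleted livers with both control groups, treating each mouse as one replicate and normalizing to stable reference genes. The prediction goes in as planned, with Cdkn1a and the other p53 targets listed as rising.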